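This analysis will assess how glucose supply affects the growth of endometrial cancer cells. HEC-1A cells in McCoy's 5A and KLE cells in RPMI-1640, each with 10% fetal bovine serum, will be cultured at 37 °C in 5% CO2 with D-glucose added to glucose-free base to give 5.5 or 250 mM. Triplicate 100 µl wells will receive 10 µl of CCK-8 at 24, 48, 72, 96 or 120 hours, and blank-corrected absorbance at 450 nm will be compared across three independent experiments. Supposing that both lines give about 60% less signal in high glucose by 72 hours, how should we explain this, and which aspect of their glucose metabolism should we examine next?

The signal begins with cellular reducing equivalents, which convert the CCK-8 tetrazolium into soluble formazan. The dye stays in the well and the blank removes background, so absorbance reflects cell number multiplied by reducing activity per cell. A 60% fall could mean fewer cells, less active cells or both.

Upstream, only a small part of the added glucose is consumed. Most remains in the medium, where the extra 244.5 mM raises osmolality from roughly 290 to over 530 mOsm/kg. An ordinary 25 mM condition would add only about 20 mOsm/kg, which cells generally tolerate. Nearly doubling osmolality shrinks cells, arrests division and can cause apoptosis, easily enough to explain the loss in both lines. Some glucose will also form reactive carbonyls and glycate proteins, but this is probably secondary.

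The likeliest explanation is therefore hyperosmotic stress, and the result would not justify pursuing any glucose pathway yet. First check whether 250 mM was meant to be 25 mM, and measure the media's osmolality. Then compare 5.5, 25 and 250 mM glucose with 5.5 mM glucose plus mannitol at matching osmolalities, counting live and dead cells alongside CCK-8. Mannitol will probably reproduce much of the decline. Only an effect beyond that control would warrant examining glucose uptake and lactate production.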